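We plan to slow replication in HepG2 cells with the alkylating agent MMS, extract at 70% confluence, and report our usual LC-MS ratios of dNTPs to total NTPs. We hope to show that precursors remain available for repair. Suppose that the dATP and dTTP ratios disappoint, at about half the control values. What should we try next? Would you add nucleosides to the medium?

Your decision would rest on a quotient whose top and bottom can both respond to treatment. A growing reference makes a steady quantity seem to dwindle. There is also reason to doubt a shortage whenever a treatment obstructs a material's main consumer, since that tends to leave more of it lying around.

MMS obstructs replication by damaging the template, so demand falls while ribonucleotide reductase can keep working. It can also double or triple the major NTPs per cell in human cancer lines. In HepG2, that can roughly halve your two ratios with neither dNTP depleted. You would be feeding nucleosides to correct a deficiency that may not exist.

With the reductase spared, expect some dNTPs to accumulate, though which ones is particular to the system. Soon after MMS it can be dCTP and dGTP, whereas in *Sulfolobus* under hydroxyurea dCTP is the one that falls. Results between laboratories are inconsistent, so confirm the pattern in your line.

Your next step is to count intact cells in matched wells and calculate all four dNTPs and NTPs per intact cell, at several doses and times. Avoid bulk biomass, which can include dead, empty cells and also suggest scarcity. Keep the ratios only if summed NTPs per intact cell stay level. Otherwise, judge availability from the per-cell amounts.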